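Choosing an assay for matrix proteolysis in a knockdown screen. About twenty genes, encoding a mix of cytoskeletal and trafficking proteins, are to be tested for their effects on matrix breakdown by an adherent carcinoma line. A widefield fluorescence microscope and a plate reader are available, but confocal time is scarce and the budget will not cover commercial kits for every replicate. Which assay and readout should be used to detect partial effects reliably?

I would use homemade fluorescent gelatin in glass-bottom 96-well plates, imaged by widefield, and measure degraded area. The film is thin enough that confocal adds little, and this continuous readout detects partial effects better than the percentage of cells degrading.

Coat with 50 µg/ml poly-L-lysine, activate with 0.5% glutaraldehyde, wash, then add 0.2% gelatin, about one part labelled to eight unlabelled. Quench with fresh 5 mg/ml sodium borohydride and wash well. Labelling your own gelatin keeps costs down.

Seed about 3,000 to 5,000 cells per well, 48 to 72 hours after transfection. Pilot 4, 8 and 16 hours, choosing a time when control degradation is still rising. Stain with phalloidin and DAPI, then image at least 100 cells per condition at 40x, picking fields by nuclei. Divide degraded area beneath cells by cell number, and record spreading, since cytoskeletal knockdowns often change it. Trafficking knockdowns may alter protease release, so if spots between cells exceed those in cell-free wells, score them separately per cell-free area, at matched, sparse density. Check such hits for altered migration on gelatin, since moving cells also leave holes behind.

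Use two independent siRNAs per gene and three separate experiments, treating experiments as your replicates. Include non-targeting, MT1-MMP knockdown, 25 µM GM6001 and cell-free controls on every plate.

Confirm hits by checking knockdown and staining for cortactin and Tks5. DQ gelatin on the plate reader is quicker but better suited to large effects, while zymography helps with MMP2 or MMP9 secretion, and fibrillar collagen tests a more physiological substrate.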